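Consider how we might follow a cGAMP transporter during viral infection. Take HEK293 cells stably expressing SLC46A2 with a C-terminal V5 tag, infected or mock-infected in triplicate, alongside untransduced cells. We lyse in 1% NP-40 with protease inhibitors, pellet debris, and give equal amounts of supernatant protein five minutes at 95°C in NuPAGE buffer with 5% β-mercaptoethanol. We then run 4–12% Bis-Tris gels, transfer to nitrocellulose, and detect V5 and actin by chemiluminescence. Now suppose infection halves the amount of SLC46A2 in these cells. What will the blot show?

Let's follow the transporter from membrane to band. SLC46A2 is very hydrophobic, with about twelve membrane-spanning helices. Some may be left in the debris pellet, but 1% NP-40 usually extracts a useful share of such proteins. Infection would have to shift that share considerably to mislead you, which seems unlikely and can be checked in the pellet.

The heating step is the larger problem. At 95°C, multipass transporters commonly aggregate even in dodecyl sulfate, and mercaptoethanol won't reverse this because the contacts are hydrophobic. The aggregates stay in the well or smear near the top of the gel, where they transfer poorly and may be trimmed off. Any surviving monomer is a variable fraction of the total and need not scale with the starting amount. Actin tolerates boiling, so it will look normal, and the untransduced lane only tells you that the V5 signal is specific.

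You will most likely see even actin bands but little or no clean SLC46A2 band in either mock or infected lanes, with V5 signal in the wells or in a high smear. The halving won't be reliably measurable, although the severity of aggregation varies between transporters.

Instead, incubate in reducing sample buffer for 20 to 30 minutes at room temperature or 37°C, and compare this once with a boiled aliquot, transferring the whole gel. You should then see a band around 50 kDa, possibly broader or higher from glycosylation, at about half the mock intensity. A dilution series of mock lysate will confirm that detection is linear.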